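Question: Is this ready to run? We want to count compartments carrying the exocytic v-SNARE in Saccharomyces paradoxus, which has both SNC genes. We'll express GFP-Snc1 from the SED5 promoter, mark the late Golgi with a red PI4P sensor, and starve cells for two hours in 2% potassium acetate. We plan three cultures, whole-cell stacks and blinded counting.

Best answer: Your count treats "no spot" as "no compartment". That fails whenever a treatment disperses the label and spares the structure, or an untagged relative remains there unseen.

Both happen in acetate-starved S. cerevisiae. Golgi PI4P drops and its sensors detach. Low-level GFP-Snc1 also becomes diffuse in nearly every cell, whereas GFP-Snc2 keeps lighting up a remodelled trans-Golgi network, and nobody knows why they differ. In your species this is a suspicion, but it would mean a severe undercount in both channels.

Run a pilot before treating the paralogs as equivalent. Tag each at its own locus with one N-terminal GFP under the SED5 promoter, and replace the sensor with the integral membrane marker Drs2-3×mCherry. Compare the fraction of cells with foci before and after starvation. If Snc2 alone keeps its puncta, and they overlap with Drs2, do your counting with Snc2.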